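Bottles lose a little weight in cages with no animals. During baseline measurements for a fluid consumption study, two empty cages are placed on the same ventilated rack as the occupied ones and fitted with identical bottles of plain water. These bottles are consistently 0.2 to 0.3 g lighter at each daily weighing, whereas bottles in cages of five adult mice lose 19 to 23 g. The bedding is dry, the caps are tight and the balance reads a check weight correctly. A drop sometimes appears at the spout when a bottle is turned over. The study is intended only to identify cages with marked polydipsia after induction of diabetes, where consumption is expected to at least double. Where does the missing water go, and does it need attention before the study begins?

The water mostly drips out when bottles are turned over, with a little lost to rack vibration and evaporation at the spout. This is normal and needs no fixing. At 1 to 1.5% of daily cage consumption, it cannot obscure a doubling.

Go ahead with the study, handling bottles consistently and keeping the empty cages as blanks if you want to subtract their mean loss. Once diabetes develops, check that bottles last between weighings and change bedding more often, as it will get wet quickly.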